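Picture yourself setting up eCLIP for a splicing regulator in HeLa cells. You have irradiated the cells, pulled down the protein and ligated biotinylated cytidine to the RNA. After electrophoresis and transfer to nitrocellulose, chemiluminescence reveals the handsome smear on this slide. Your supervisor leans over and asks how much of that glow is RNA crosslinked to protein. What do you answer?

Most of you will say all of it, because protein sticks and free RNA passes through. But transfer only enriches for crosslinked RNA. Some free RNA stays, and how much depends on the supplier and product. Think of nearly a tenth of the glow, and now and then a fifth or more. Few products have been examined, so measure yours.

Take equal amounts of cells, irradiate only one portion, and process them side by side. At one unsaturated exposure, quantify the area you would cut from each lane and subtract local background. Divide the UV value by the no-UV value. A ratio of ten would mean that about a tenth needs no UV. Below about five, investigate by splitting your samples across two products.

Could you simply buy the membrane with the least contaminating RNA? No, because it may hold more sample RNA. Check contamination separately, through foreign sequences in input libraries.

And please keep your data. Visible background usually has little effect on eCLIP enrichment. If fold-enrichments over size-matched input agree between membranes as closely as between replicates, distortion is unlikely.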